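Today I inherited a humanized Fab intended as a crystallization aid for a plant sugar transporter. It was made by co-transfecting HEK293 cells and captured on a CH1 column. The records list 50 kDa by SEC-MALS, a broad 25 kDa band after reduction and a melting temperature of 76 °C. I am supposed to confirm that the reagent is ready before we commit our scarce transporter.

All I know so far is that I have a stable, disulfide-linked dimer containing CH1. Some humanized Fd chains (VH-CH1) slip past BiP and leave CHO cells paired with each other, despite available light chain. Such dimers would pass every check recorded here. Their frequency in HEK293 is not established, so I will test this batch. I will compare non-reduced intact LC-MS against calculated Fd–light, Fd–Fd and light–light masses, allowing for modifications and deducting 2 Da per disulfide. Until then, I cannot say that the tube holds mostly Fab.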